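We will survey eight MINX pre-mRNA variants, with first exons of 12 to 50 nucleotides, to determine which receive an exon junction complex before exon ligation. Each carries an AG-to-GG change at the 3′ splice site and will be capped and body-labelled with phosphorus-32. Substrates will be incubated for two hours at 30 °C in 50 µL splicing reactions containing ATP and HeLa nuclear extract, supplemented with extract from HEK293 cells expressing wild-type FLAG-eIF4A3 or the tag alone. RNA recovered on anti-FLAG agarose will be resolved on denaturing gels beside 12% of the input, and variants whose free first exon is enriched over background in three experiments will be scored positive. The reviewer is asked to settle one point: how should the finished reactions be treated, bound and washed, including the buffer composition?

The usual treatment would be dilution into a mild buffer with about 150 mM salt, followed by binding and gentle washing. Its suitability depends on what else could connect FLAG-eIF4A3 to the free exon.

Adsorption to agarose is covered by the tag-only control. Direct binding by surplus eIF4A3 is unlikely to last through washes without ATP, because stable clamping requires MAGOH and Y14. Short exons carry less label, roughly a quarter as much at 12 nucleotides as at 50, but expressing recovery relative to each input band corrects for that.

The spliceosome is a more serious route. The GG mutation stalls it after the first step, with the free exon still held inside, and eIF4A3 can associate with it through CWC22 without clamping that exon. Each stalled complex holds one exon, so this route could give as much signal per complex as true deposition. If tag-only recovery were, for illustration, 0.2%, indirect capture of just 1% of the exon would give sixfold enrichment. Nothing stated excludes that, and three repeats would reproduce it. A complex normally centred 20 to 24 nucleotides upstream of the junction should not fit there on a 12-nucleotide exon, yet that variant could score positive.

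The treatment must therefore break spliceosomal contacts while sparing the clamped core. Salt alone is doubtful, since the catalytic spliceosome core is itself very salt resistant. Full denaturation would destroy both, and EDTA could weaken the magnesium and nucleotide dependent clamp. Heparin with a fairly strong zwitterionic detergent is a better prospect, as the assembled junction complex is unusually stable.

Reactions should be chilled, treated with 0.5 mg/mL heparin for ten minutes, and sampled for input. They should then be diluted tenfold in 20 mM HEPES at pH 7.9, 300 mM NaCl, 2 mM MgCl₂, 1% Empigen BB and 0.1% NP-40, without ATP or EDTA, cleared, bound for two hours at 4 °C, and washed five times in the same buffer. The need for disruption is well founded, but confidence in these exact concentrations is only moderate. Before the survey, a pilot on the two extreme variants should show retention of the 50-nucleotide exon, with the lariat intermediate and the 12-nucleotide exon at background, and stringency should be adjusted until it does.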